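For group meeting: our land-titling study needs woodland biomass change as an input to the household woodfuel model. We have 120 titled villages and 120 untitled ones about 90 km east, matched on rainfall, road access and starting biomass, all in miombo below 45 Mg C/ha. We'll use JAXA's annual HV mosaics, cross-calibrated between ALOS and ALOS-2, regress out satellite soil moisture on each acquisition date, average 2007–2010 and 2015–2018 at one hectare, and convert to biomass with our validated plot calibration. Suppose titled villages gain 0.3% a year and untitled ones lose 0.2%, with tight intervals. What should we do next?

We should first put the result into the units the radar sees. A gap of 0.5% a year over the eight years between window midpoints is about 4% of biomass, or 1.2 Mg C/ha in a stand holding 30. Since HV backscatter rises less than proportionally with biomass, that is roughly 0.1 dB. Spread over a thousand hectares, it is also about 300 tonnes of dry wood a year, enough to matter to the woodfuel model.

Saturation is little threat, because L-band still responds below 45 Mg C/ha. Speckle is large in a single hectare but shrinks to almost nothing across whole villages and several years. An error in our plot calibration slope would mostly rescale both trends, so it would hardly create opposite signs.

The 90 km separation is harder to dismiss. The mosaics are assembled from strips roughly 70 km wide, so our two groups probably lie on different passes, imaged on different dates, with the geometry changing between satellites. Canopy water, leaf flush and residual calibration can shift a strip by a few tenths of a decibel. Our soil moisture regression removes only part of that, and an overall sensor correction leaves local offsets. If 0.3 dB remains per acquisition, averaging four years and then differencing periods and regions still leaves about 0.3 dB, three times our signal. Every village in a strip shares that error, so we could get tight intervals from what is effectively one comparison.

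We will therefore hold the trends out of the woodfuel model and run the same pipeline on undisturbed woodland of similar biomass within each group's strips, using the date layers to confirm shared acquisitions. We will then express village change relative to those references, with uncertainty estimated by strip and date. If the references reproduce the east–west gap, we cannot credit it to titling. The gain could be real, but we are fairly sure the present design cannot distinguish it from an acquisition offset.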